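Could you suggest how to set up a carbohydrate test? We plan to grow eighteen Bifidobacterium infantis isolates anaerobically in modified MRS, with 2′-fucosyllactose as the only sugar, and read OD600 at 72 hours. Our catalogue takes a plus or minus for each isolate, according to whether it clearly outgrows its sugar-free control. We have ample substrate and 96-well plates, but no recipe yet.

You will be judging every isolate at a single dose of substrate. That can mislead, because a process supplied beyond its optimum may deliver less than it would on a moderate ration. For unknown reasons, B. infantis can finish at little more than half its best density on the customary 2% 2′-fucosyllactose, so grading strains calls for a series of lower concentrations.

To spoil a conclusion, though, a loss of that kind needs a question about how much growth occurs. Your catalogue records only plus or minus. A culture at half its best density still stands clear of its control and earns the same plus.

Use the usual 2% (w/v), with no concentration series. Inoculate triplicates equally, with and without sugar, subtract the medium blanks, and score clear growth over the control as positive.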